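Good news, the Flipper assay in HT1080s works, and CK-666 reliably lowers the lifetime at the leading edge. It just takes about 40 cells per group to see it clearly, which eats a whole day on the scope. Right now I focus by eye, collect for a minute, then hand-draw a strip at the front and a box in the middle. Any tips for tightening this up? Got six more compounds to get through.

The biggest gain will probably come from making each cell its own control. Save 10 to 15 stage positions, image them, add compound on the stage, and revisit at a fixed time, say 10 to 20 minutes. Keep the Flipper concentration constant and use prewarmed medium. Compare the change in front minus middle lifetime, which cancels much of the variation between cells.

Next, stop focusing by eye, since small height differences change the mix of membranes you sample. Find the coverslip by reflection, apply a fixed offset, and use hardware focus lock if you have it.

A minute is also long enough for the edge to move through your strip. Crop the field and try 15 to 20 seconds, saved as separate frames. Pool each region's photons into one decay, aiming for at least 10,000. Reanalysing the first third of your existing recordings will show whether this costs any precision.

For the regions, threshold the intensity image in Fiji and take a fixed band about 2 to 4 µm inside the outline, excluding ruffles and bright vesicles. On glass, the outer 1 to 2 µm reads high regardless of actin activity, probably because it includes unattached membrane, which has a longer lifetime. Put the middle box at least 10 µm back if possible, beyond the protrusion's gradient. You then only mark the front, choosing edges that are advancing before treatment.

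Pilot this with CK-666 and DMSO to set your cell number, then include both each day and repeat hits on three days. If a compound acts slowly or abolishes the edge, use separate wells with automated positions instead.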